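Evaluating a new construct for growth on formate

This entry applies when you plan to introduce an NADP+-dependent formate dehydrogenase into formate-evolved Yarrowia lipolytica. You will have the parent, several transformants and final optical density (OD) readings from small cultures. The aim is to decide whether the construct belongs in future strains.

1. Include an antioxidant before rejecting anything. Oxidative stress can conceal a roughly twofold gain in final OD. This is known for one enzyme in one lineage, at low density on 300 mM formate.
2. Confirm expression and activity, since a dead enzyme needs repairing or dropping.
3. Grow replicates of the parent and at least three independent clones with and without 10 mg/L butylated hydroxytoluene (BHT). Vortex it in from a 10 g/L acetone stock, and give controls equal acetone to exclude solvent effects.
4. Measure reactive oxygen species (ROS), because laboratories disagree on which way extra NADPH moves them. Stain for 30 minutes with 20 µM dichlorofluorescin diacetate and read fluorescence per OD at 485/535 nm. This reveals changes without explaining them.
5. Switch protection if BHT neither improves clone growth nor takes clone ROS clearly below the untreated parent's, as the stress may remain.
6. Calculate clone-to-parent OD ratios, since equal improvement means only general relief. If clones win only with BHT, and the ratio rises beyond replicate scatter, retain the construct, overexpress SOD3 or GSR1, and recheck ROS.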